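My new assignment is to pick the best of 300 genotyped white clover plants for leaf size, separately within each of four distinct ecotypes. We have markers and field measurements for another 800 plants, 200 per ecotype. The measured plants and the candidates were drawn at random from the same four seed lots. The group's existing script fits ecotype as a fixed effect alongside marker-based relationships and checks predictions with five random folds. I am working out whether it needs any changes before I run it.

The first thing to check is whether each candidate's population has measured members. All four do, with 200 apiece from the same seed lots, so I can use the script as it stands.

I would worry if I had to rank an ecotype missing from training. Then a fixed population factor usually costs accuracy, fixed principal components can extrapolate badly, and random folds conceal both. That job would call for an intercept-only default and validation on whole omitted ecotypes. Even there, reports conflict, and I would need to test it on the data.

Here, each ecotype's own plants inform its mean and the allele effects, so keeping the factor should make very little difference. Random folds also mimic the real task, which is predicting more plants from these lots.

I'll adjust for blocks, build the relationship matrix G for all 1,100 plants, and fit y = μ + ecotype + u + e, with Var(u) = Gσ². I'll check the five-fold correlations within each ecotype, then select on predicted u.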